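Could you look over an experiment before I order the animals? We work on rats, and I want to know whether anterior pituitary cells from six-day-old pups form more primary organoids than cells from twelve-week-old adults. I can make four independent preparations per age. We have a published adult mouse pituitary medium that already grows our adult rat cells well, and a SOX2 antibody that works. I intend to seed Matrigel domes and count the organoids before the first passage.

An organoid count reflects how well the medium suits the cells as well as what they can do. In mice, factor-rich adult medium suppresses neonatal outgrowth enough to make the ages look alike. That may hold in rats, but the evidence is limited even in mice, so build in a test.

Make a reduced medium from your supplemented serum-free DMEM/F12 base with RSPO1, EGF, SB202190 and cholera toxin at your current doses. Omit FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. Divide all eight preparations between this and complete medium, at 10,000 cells per dome, and feed and count on one schedule.

Test the age-by-medium interaction with preparation as a random effect. If pup yield rises while adult yield holds, use reduced medium for your main comparison. Report yield per seeded cell and per SOX2-positive cell seeded, and confirm that the organoids express SOX2 and lack hormones.

If that pattern fails, omit each factor from complete medium in turn, watching for gains and losses. Combine those whose removal lowers yield and retest both ages.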